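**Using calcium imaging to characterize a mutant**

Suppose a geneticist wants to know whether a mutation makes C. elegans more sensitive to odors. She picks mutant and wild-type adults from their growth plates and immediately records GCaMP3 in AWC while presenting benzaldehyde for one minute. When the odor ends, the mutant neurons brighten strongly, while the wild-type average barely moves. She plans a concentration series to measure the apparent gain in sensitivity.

The flat wild-type trace is what she should expect from animals just taken off food. Feeding can effectively abolish the detectable AWC response to the end of a brief pulse, so picturing a slightly smaller version of the familiar peak overestimates it by nearly its whole size. Her mutant may simply have lost this control by feeding state. Animals lacking the kinase CMK-1, for example, respond whether fed or starved. A concentration series in fed worms is unlikely to settle the matter, since more odor probably will not restore the wild-type response.

First, establish how long wild types must go without food. Hold separate groups on food-free plates for 0, 15, 30, 60 and 120 minutes, and select the shortest interval that yields reliable responses. Results are not consistent across laboratories, so use this pilot to verify the effect locally.

Second, image both genotypes fed and starved, with at least ten animals in each condition. Record the time from leaving food to stimulation, including time in the chip, and match it between genotypes. Run starved wild types in every session, because their response shows that the indicator and odor delivery work.

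Third, record each condition with buffer-only switches. Extended starvation can raise spontaneous activity, and the maximum of a noisy trace is positive even when nothing has happened.

Fourth, calculate ΔF/F₀ = (F − F₀)/F₀ using a fixed baseline window. Display individual post-removal peaks with the means and buffer controls.

Finally, read the four conditions together. If the genotypes respond similarly when starved and differ only when fed, the result points to altered feeding-state control. A difference that persists after starvation gives better grounds for investigating sensitivity.

These expectations concern GCaMP3 and one-minute pulses of benzaldehyde or isoamyl alcohol. Longer pulses, other neurons and more sensitive indicators need their own fed and starved comparison. The mechanism is unsettled, and a flat trace neither excludes undetected signals nor shows that a worm cannot smell.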